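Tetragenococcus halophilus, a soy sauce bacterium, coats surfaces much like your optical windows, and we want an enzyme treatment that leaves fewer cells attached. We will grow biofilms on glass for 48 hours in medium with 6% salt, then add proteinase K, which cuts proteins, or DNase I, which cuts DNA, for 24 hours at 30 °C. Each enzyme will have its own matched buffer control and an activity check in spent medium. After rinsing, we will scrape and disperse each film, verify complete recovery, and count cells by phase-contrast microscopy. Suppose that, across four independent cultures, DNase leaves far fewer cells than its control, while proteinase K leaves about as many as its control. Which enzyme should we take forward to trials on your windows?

A lower reading after DNase could be misleading if we were measuring a stain, because dyes such as crystal violet bind extracellular DNA, and digesting it would reduce the signal even if every cell stayed put. Here we count the cells themselves by phase contrast, so losing matrix alone cannot lower the result. Uneven scraping or clumping could distort counts, but we disperse the films and verify complete recovery. If anything, DNase would make the remaining cells easier to separate and count, working against the reduction we see.

Could something other than the enzyme have loosened the film? A day at 30 °C, the magnesium or calcium that DNase needs, and the final rinse could each affect attachment. The matched buffer control experiences all of these, though, so they cannot explain the difference. A large reduction across four independent cultures also makes one unusually weak film an implausible explanation.

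Proteinase K might have looked ineffective because salt or acid from these lactic acid bacteria suppressed it, but the activity check in spent medium covers that possibility. It might also digest some proteins without releasing cells, or fail to reach those buried in the matrix. We therefore cannot conclude that proteins play no part in attachment, but our choice does not require that conclusion. Whatever the reason, the treatment leaves about as many cells as buffer does.

Finally, phase contrast counts dead cells along with living ones. That would matter if we wanted disinfection, but we want fewer cells attached, and a dead cell stuck to a window still counts against us. Glass is also a sensible stand-in at this stage, since performance on the actual windows is what the next trials will establish.

DNase I is the enzyme to take forward. On these results we can be confident that it leaves fewer cells attached under the tested conditions, while proteinase K shows no comparable benefit.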